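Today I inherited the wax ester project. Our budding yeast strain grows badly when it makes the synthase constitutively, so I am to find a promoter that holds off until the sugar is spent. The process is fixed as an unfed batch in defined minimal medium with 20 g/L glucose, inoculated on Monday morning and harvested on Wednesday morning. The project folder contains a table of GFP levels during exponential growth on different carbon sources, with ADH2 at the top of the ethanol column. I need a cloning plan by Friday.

Ordinarily I would take the winner of the ethanol column, but that column describes cells in a state mine will not be in. Mine will run out of glucose and then live on the ethanol they made. Under those conditions ADH2 may deliver only about a thirtieth of its tabulated strength. Perhaps it starts too late, when protein synthesis is already limited, though that explanation is unsettled.

What I need is something already rising as the glucose disappears. Both HXT7 and SSA1 do this. HXT7 tops out after roughly a day, which would suit a Tuesday harvest. SSA1 takes roughly two, so it is my lead for Wednesday. ADH2 stays only as a comparator.

First I will put all three, plus TEF1 as a benchmark, ahead of GFP. Using one terminator and one integration site will keep the comparison fair. The parent without GFP will supply the background.

Next I will run the real process, adding 100 mM MES against acidification. I want samples during early growth, about every four hours around the shift, and onward to 48 hours. I must assay glucose and ethanol too, because my strain and inoculum will determine when the shift comes.

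Each sample goes straight to the cytometer for 10,000 cells. I will correct mean fluorescence using mean forward and side scatter, N = FL / sqrt(FSC × SSC), and plot 100 × (N / Nref − 1), taking Nref from the parent grown alongside.

I will judge on low early signal and high absolute signal during production. A large fold change from almost nothing is no use to me. GFP lingers, so I cannot read a late maximum as proof of ongoing transcription.

Finally, the best two get the synthase. The evidence for SSA1 is thin and comes from reporters, and a stressed producer might switch it on prematurely, so I will check leakage there. I will measure wax ester titre as well as growth, since a strain making nothing would also grow beautifully.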